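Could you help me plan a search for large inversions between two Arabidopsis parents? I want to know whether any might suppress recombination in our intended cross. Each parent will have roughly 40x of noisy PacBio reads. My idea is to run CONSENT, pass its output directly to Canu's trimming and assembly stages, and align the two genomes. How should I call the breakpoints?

Breakpoint calls need contigs that span them, so change the assembly first. Your route would cost over nine tenths of the NGA50 and about a third of each assembly, hiding inversions in the gaps. Let Canu start from the untouched reads and correct them itself. Switching to miniasm would need its own comparison, corrected input against raw input plus polishing, since early correction can fragment that assembler's output too. Then align the parents' assemblies with minimap2, find orientation switches within contigs, and accept inversions whose junctions are spanned by several raw reads.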